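A rule established on one class of objects builds in that class's properties. Applied elsewhere, it predicts more resemblance than exists.

In adult rats, slow cortical waves change sign about 400 µm below the surface. Two-week-old animals have layers of similar thickness, but a deep current source dominates, and the change comes at roughly twice that depth. Scaling the adult figure down for a smaller brain only increases the error.

Likewise, pure poly(lactic acid) forms disordered crystals at low temperatures, whereas plasticized blends can form ordered ones. An analyst who keeps the pure polymer's reference heat of melting overstates crystallinity. Both errors come from a changed property on which the rule directly depends.

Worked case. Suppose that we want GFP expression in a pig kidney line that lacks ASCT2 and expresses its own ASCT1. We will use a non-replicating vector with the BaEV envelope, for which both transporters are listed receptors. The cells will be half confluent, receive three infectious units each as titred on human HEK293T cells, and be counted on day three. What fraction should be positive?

The standard calculation gives 1 − exp(−3), or 95%, but its unit was defined in another kind of cell and assumes that cell's ease of entry. HEK293T is our adult rat or pure polymer, and the receptor is the changed property. We should suspect an overestimate, and a preparation with too few labelled cells.

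Its size cannot be derived. Human ASCT1 alone yields only about 0.05–0.3% at this dose, despite supporting strong fusion, so a listed alternative receptor can mean a thousandfold lower titre. Mouse ASCT1, however, works well, and neither settles the matter for pigs. Test several doses on this line, with HEK293T and receptor-negative controls. From the background-subtracted positive fraction f, calculate relative efficiency as −ln(1 − f) divided by the nominal units per cell. Predict only within the tested range, and change to VSV-G if the yield is impractical.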